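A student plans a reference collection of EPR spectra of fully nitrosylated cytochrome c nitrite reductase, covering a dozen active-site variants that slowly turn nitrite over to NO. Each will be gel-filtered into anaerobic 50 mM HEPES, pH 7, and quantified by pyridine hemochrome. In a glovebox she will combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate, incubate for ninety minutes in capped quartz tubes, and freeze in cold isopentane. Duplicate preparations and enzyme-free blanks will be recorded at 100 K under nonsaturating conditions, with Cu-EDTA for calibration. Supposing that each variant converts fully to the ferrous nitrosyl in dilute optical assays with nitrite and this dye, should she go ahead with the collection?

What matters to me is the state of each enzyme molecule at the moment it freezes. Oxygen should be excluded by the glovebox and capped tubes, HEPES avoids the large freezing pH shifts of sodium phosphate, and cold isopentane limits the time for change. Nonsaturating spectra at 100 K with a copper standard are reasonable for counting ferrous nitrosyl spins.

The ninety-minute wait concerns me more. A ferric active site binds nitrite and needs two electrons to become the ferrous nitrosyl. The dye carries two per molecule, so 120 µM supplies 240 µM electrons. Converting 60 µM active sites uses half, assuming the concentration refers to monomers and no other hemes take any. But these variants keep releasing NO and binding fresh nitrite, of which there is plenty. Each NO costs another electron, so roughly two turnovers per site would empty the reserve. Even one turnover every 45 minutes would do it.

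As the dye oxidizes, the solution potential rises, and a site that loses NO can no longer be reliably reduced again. The dilute assays would hide this, because so little enzyme barely drains the dye and every lost nitrosyl is replaced. Her EPR samples could instead be only partly occupied, with duplicates agreeing on the same shortfall.

Can I prevent the loss rather than keep paying to repair it? A site that has just released NO is still ferrous, and it needs no new electron if NO returns before nitrite oxidizes it. The little NO made by turnover is shared with the headspace and competes with 2 mM nitrite. Raising free NO substantially should therefore favor the bound state. More dye would keep feeding turnover, while freezing sooner could sacrifice variants that form the nitrosyl slowly.

I would not start the collection as written. I would allow thirty minutes for reduction, add the NO donor DEANO to about 1.8 mM, and leave the tubes capped for a further hour before freezing. Full conversion is not guaranteed for every variant, so I would accept each spectrum only if it integrates to about one spin per active site against her copper standard.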